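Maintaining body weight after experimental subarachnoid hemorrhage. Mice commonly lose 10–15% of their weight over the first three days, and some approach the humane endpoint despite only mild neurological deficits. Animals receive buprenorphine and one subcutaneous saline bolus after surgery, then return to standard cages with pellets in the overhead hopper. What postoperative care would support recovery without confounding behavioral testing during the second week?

Put soft food and water on the cage floor and continue fluids for the first three days. Some loss is inherent to SAH, but much of it comes from poor intake, and even mildly affected mice may not rear to a hopper.

1. Offer fresh moistened chow daily, plus a nutritional gel and a long water spout. Introduce these three days before surgery, since mice avoid unfamiliar food.
2. Give warmed saline or lactated Ringer's, about 0.5 mL subcutaneously twice daily for a 25 g mouse, for two to three days. Rapid weight recovery after fluids suggests that dehydration was a major contributor.
3. Recover mice at about 30°C, then keep half the cage on low heat for 48 to 72 hours. Provide nesting material and familiar cage mates. Keep warming uniform, because temperature affects brain injury.
4. Review buprenorphine with your veterinarian, since both pain and opioids suppress eating. A usual regimen is 0.05 to 0.1 mg/kg every 6 to 12 hours for about 48 hours. Drowsiness after dosing suggests too much, while grimacing before the next dose suggests too little. Local bupivacaine reduces opioid need. Meloxicam is an alternative in hydrated mice, but can affect inflammatory outcomes.
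5. Weigh at the same time each morning and check animals twice daily. At 10% loss, add fluids and offer mash by hand, keeping your humane endpoint unchanged. If a mouse approaches food but can't eat, check its incisors, jaw movement and neck wound. Continued loss after day three or four warrants a veterinary check for infection or hydrocephalus.

To protect the behavioral data, give every group, including shams, the same scheduled care, and have someone blinded apply and record any extra support. Finish routine injections by day three and withdraw supplements by day five or six, leaving at least two days on normal chow before testing. Avoid tasks requiring food restriction, and record weight and open field activity so that you can distinguish weakness from cognitive impairment.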